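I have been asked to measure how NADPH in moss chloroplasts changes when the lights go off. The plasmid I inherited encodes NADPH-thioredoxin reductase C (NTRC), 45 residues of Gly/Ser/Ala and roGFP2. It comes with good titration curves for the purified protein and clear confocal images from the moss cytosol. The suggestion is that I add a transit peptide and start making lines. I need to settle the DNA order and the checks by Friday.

Those curves and images tell me nothing about import. With a 45-residue linker, this fusion can work well in the cytosol and still fail to accumulate in chloroplasts or mitochondria. If I only add a peptide, I could spend months making useless lines. Linker length is therefore my first decision.

My main construct will be the pea ferredoxin-NADP+ reductase transit peptide, NTRC with both catalytic domains, a 30-residue Gly/Ser/Ala linker and roGFP2, in that order. That length permits targeting and should cost me essentially no NADPH response. I won't go shorter without testing, since the domains must still touch.

I'll order the 45-residue version too, with the same peptide. The evidence is qualitative, the mechanism is unknown, and length hasn't been separated from exact sequence, so I want to see for myself what happens in moss. Other peptides or linker compositions would be untested extras.

Next I'll image both, using chlorophyll fluorescence as the marker. A diffuse cytosolic glow would point to failed targeting. Darkness would be ambiguous, because poor expression or degradation could also explain it. If I need proof that the protein is inside, I'll do protease protection on isolated chloroplasts.

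The variant I keep must also sense. I'll test its purified dimer with NADPH, since the monomer is unresponsive, and perturb NADPH supply in the cells. My control will have the same linker, with all four NTRC active-site cysteines changed to serines. Dithiothreitol and peroxide can't establish sensing, because roGFP2 responds to them even in that mutant.

They will serve for calibration, though. I'll fully reduce and oxidize the sensor within the chloroplasts to get the limits of the 405/488 nm excitation ratio. Finally, I'll image untreated, illuminated moss at matching times, so that I don't mistake drift for a response to darkness.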